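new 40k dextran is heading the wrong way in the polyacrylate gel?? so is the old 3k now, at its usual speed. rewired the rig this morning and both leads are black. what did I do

You almost certainly swapped the leads. The old 3k running backwards at its usual speed means the field is the same size but reversed, so there's no reason to blame the 40k or the gel.

- Switch off, trace each lead and swap them back. Polyacrylate is negatively charged, so electroosmosis should carry neutral dextran towards the negative electrode, with positive on the loading side.
- Confirm with a multimeter on DC volts, within its rating. With the red probe on the loading electrode and black on the far one, the reading should be positive. If the wiring was right, check for a reversed sign on the supply.
- Rerun the 3k for a few minutes, then try the 40k. Larger dextrans can run faster in gels containing polyacrylate, possibly by skipping slow, narrow pores. That doesn't hold in every gel, so measure both speeds.

If you use Ag/AgCl electrodes, check their coatings, since the reversed run may have stripped one. Put red tape on both ends of the positive lead, and mark today's runs as reversed polarity.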